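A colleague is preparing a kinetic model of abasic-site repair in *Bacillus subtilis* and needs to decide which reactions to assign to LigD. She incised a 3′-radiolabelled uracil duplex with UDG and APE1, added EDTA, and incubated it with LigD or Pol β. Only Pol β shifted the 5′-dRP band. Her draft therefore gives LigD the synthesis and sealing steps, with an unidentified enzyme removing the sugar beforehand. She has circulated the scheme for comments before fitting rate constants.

Remeasure release with the gap filled before fixing the scheme. Incision leaves a one-nucleotide gap, and this LigD, unlike Pol β, removes dRP detectably only after a nucleotide occupies it. Chelating the metal seems harmless because the lyase needs none, but without metal and nucleotide there is no synthesis. The draft may thus contain both an unnecessary enzyme and the wrong order of steps.

First, she should repeat the assay with roughly 0.6 mM MnCl₂ and no excess EDTA. Separate reactions should receive the templated dNTP at 10 µM, the matching NTP at 10 µM, or neither. Free ddNTP is a poor substitute because LigD barely inserts it.

Second, she should bypass synthesis. Two adjoining strands should pair with the entire template, and the 3′-labelled downstream strand should have one overhanging, 5′-phosphorylated deoxyuridine. UDG alone makes this a dRP flap, to be tested without nucleotides, with and without manganese. A dideoxy upstream terminus will let her observe release without ligation.

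For both substrates, she can start with 60 nM LigD and 0.5–1 nM DNA for 30 minutes at 30°C, then chill, reduce with 100 mM fresh NaBH₄ and run 20% urea-PAGE. The fraction released is R/(R + S), where S is residual dRP and R sums the 5′-phosphate, adenylated and ligated species. Matching blanks correct for spontaneous decay and uncut strands.

Third, she should confirm the assignment. Sealed DNA, sampled before reduction, should be alkali-resistant, and a borohydride-trapped adduct formed on filled DNA should change mobility when LigD's tag is removed. A ligase-dead mutant cannot settle this, as it may still release dRP.

If release follows filling, the model should allow LigD to fill, remove dRP and then seal. That order rests on endpoint gels, so she will need her own time courses before fitting rates.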